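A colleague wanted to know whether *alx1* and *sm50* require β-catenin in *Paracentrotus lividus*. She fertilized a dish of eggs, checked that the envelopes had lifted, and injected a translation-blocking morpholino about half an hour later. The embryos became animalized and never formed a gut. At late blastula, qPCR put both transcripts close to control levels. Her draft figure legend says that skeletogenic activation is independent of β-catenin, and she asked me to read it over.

That legend should go. In this species, about 20 minutes of β-catenin translation after fertilization is enough to activate skeletogenic genes at roughly control qPCR levels. Her morpholino arrived after that protein had been made and could not remove it. Animalization offers no reassurance, because early and late blocks both cause it. She should inject unfertilized eggs, fertilize them, and repeat the qPCR alongside uninjected and zygote-injected siblings. These genes do depend on β-catenin, so she should expect to lose their expression when the block precedes fertilization.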